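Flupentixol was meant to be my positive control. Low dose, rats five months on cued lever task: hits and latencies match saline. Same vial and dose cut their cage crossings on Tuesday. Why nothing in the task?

My best bet is overtraining. Cued responding can become much less sensitive to dopamine antagonists with extended practice, so after five months a low dose can reduce spontaneous locomotion and leave the task intact, latencies included. Tuesday's crossings make a bad vial unlikely.

Next, the task may be too easy to show a deficit. One press for a reward, with a salient cue and a generous response window, asks little of a hungry rat. Unchanged latencies count somewhat against a simple ceiling, but antagonist effects often build across trials and disappear in session averages. Compare the first and last thirds of your existing sessions, and look at the slowest responses, intertrial presses and magazine entries.

The other candidate is timing, if it differed from Tuesday. Flupentixol comes on slowly, so a short session soon after injection can miss it. About 60 minutes after an intraperitoneal injection is a reasonable interval.

To separate these, repeat the dose and saline at Tuesday's interval and count crossings immediately after the task. Fewer crossings with normal task performance means the drug was active and the behaviour is resistant. If that interval was short, try 60 minutes before raising the dose. Then run saline, 0.1, 0.2 and 0.4 mg/kg in counterbalanced order, with at least three days and a normal baseline session between doses. Expect some general motor slowing at the top, so a deficit there only shows that the task can detect impairment. Testing overtraining itself takes a briefly trained group, which should be affected at your original dose.

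If you just need a working positive control in these rats, I'd use progressive ratio, where low doses usually reduce breakpoints. Pilot it first, since a dose that cuts crossings can still spare breakpoint. If it has to be this task, prefeeding should show whether your measures can detect a drop in motivation, though it won't establish dopamine dependence.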